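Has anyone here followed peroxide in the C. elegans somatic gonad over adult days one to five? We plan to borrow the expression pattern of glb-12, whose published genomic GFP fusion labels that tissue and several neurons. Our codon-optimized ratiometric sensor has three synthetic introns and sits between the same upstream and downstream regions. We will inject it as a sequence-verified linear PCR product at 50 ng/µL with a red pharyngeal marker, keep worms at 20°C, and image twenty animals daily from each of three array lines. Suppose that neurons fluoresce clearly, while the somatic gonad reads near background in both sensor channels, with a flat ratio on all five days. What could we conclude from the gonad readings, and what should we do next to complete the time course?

My first temptation is to read a flat ratio as stable peroxide, but with both channels near background, I would mostly be dividing autofluorescence by autofluorescence. Oxidation should shift the balance between channels rather than erase both, so this looks like too little sensor.

Why would it be missing? The bright neurons and verified sequence argue against a broken coding region or a general failure of splicing or folding. Repetitive arrays are readily silenced in the germline, but this tissue is somatic. Mosaic loss should leave some positive gonads among twenty animals from each of three lines, and neither aging nor cumulative bleaching explains absence on day one.

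That leaves me looking at what the construct replaced. The genomic fusion contained the native introns and coding sequence, whereas the sensor keeps only the flanks. Synthetic introns can improve expression, but they would not replace a tissue-specific enhancer inside the gene. Losing such an element would explain bright neurons with a dark gonad. I cannot prove that here, since the fusion might also have been easier to see because GLB-12 concentrated it at membranes. Either way, I doubt that more lines of the same construct would help.

I could restore the whole gene and link the sensor to it, but GLB-12 is a redox-active globin that generates superoxide, which becomes peroxide. Extra copies on an array would risk changing the very quantity being measured. Testing its introns individually would avoid that, but the time course only requires sensor in the right cells.

I would conclude nothing about gonadal peroxide from these readings. I would put the same sensor under an established somatic gonad driver, using the lim-7 regulatory region with its first-intron enhancer for the sheath, or fkh-6 if the spermatheca is the target, and repeat all five days. Before the full run, I would confirm that both channels exceed those of marker-only worms on days one and five, and that applied peroxide moves the gonadal ratio. I am moderately confident that a missing internal element explains the failure, and more confident that changing the driver will give a usable signal.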